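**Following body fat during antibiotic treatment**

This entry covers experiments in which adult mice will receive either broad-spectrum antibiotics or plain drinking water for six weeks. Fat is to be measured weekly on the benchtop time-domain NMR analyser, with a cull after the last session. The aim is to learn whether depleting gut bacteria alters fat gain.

1. Specify dissected depot weights as the primary outcome. Antibiotics can enlarge the caecum, and in germ-free mice EchoMRI fat readings decline inconsistently, by as much as half, following death and caecum removal. That is known for young adult C57BL/6J males on chow, and is reason to check our analyser.

2. Take the last scan just before the cull, so that scans and tissues can be paired.

3. Have one operator weigh each mouse, then remove and weigh its full caecum, whose size would betray the treatment.

4. Have another, blinded to treatment and caecal size, dissect and weigh interscapular brown, inguinal white and visceral white fat. Fixed anatomical limits keep the samples comparable.

5. Compare depots in grams. If body size differs, include caecum-free body mass as a covariate, because total weight includes the swollen caecum.

6. Graph final scanned fat against total depot weight by treatment. Suspect interference in the weekly curves if treated mice read higher or vary more at a given depot weight.

7. Draw the main conclusion from the depots, reporting them as an adiposity index because they sample only some of the fat.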